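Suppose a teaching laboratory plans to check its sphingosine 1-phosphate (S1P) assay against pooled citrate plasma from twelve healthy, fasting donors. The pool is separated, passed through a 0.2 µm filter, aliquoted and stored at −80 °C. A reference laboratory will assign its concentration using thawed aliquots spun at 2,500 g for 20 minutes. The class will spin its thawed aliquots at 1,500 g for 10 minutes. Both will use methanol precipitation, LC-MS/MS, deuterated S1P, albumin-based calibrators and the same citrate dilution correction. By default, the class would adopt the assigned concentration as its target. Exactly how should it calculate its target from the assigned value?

Adopting the assigned value assumes that both laboratories extract the same material and measure it on the same scale. The one stated difference is the spin after thawing, so what matters is whether your gentler spin could leave S1P that the reference laboratory removes.

There is a plausible way for that to happen in ordinary plasma. Platelets and red cells are rich in S1P, and residual cells or large fragments left in your supernatant would give up their contents to methanol. Your class could then read high while performing the assay perfectly. However, this pool passed through a 0.2 µm filter before it was aliquoted and frozen. Platelets are about 2 to 3 µm across and red cells are larger, so they are already gone. Any S1P they released during collection or filtration, and any lost on the filter, affects both laboratories' aliquots equally.

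The remaining S1P is carried mainly by HDL and albumin, neither of which sediments at 1,500 or 2,500 g. Vesicles small enough to pass the filter will not pellet appreciably in either spin. Thawing may produce a little cryoprecipitate, but that is chiefly fibrinogen and related proteins, and should carry a negligible share of the S1P. Storage at −80 °C preserves the analyte well, while the shared extraction, deuterated standard, calibrator matrix and citrate correction leave no designed difference in measurement scale.

The different spins thus pose a negligible risk of shifting the concentration. Use the assigned value unchanged as your target, with no centrifugation factor and no second citrate correction, and run the check as usual.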